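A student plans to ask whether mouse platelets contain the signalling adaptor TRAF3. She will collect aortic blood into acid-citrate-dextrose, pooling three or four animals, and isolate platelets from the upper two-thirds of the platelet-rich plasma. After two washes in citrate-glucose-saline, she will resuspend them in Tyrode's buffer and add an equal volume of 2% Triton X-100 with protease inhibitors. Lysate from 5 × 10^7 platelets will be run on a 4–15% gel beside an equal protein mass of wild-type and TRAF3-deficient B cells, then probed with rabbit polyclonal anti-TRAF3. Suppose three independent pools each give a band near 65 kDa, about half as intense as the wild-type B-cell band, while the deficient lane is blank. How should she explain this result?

The obvious reading is that mouse platelets contain TRAF3. The band is the expected size, appears in three independent pools, and is detected by an antibody that gives no signal in TRAF3-deficient B cells.

That reading would fail if carried-over leukocytes supplied the band, since each holds far more protein than a platelet. However, to give half the B-cell signal at equal loading, leukocytes with B-cell-like TRAF3 levels would have to contribute about half the protein in the lane. Allowing roughly 30 to 50 times more protein per leukocyte, that means one leukocyte for every 30 to 50 platelets. Even whole mouse blood has only around one per 100 to 200, and taking the upper platelet-rich plasma leaves most of those behind. A residual one per several thousand would supply about 1% of the protein, far too little to explain this band.

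The straightforward explanation therefore holds. Mouse platelets contain TRAF3, at roughly half the B-cell level per unit of total protein, within the limits of blot quantification.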